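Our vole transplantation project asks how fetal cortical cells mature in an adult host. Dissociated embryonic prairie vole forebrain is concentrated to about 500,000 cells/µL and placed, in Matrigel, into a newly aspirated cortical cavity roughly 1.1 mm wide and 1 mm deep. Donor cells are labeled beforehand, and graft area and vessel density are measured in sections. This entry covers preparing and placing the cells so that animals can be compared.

1. **Begin with cold Matrigel and medium at 1:4.** In comparable mouse grafts, this sets at around 2 mg/mL, beneath the usual 3-4 mg/mL guideline. Do not strengthen it as a precaution, because 1:2 and 1:3 tend to fill inconsistently and leave gaps.
2. Log the lot's protein content before resuspending the cells, because equal ratios can give unequal concentrations.
3. Rinse until bleeding ceases, usually 5-20 minutes, so that blood does not displace the suspension.
4. Pipette π × radius² × depth, here 0.95 µL. Allow about 0.5 µL extra, because tissue takes up fluid.
5. Wait 10-30 minutes before sealing, because setting can be slow.
6. Pilot 1:3, 1:4 and 1:5 before any main cohort. The mouse findings are limited, differ among labs and may not transfer to voles.
7. Score area, variation, gaps and evenness at two weeks. Measure vessels against the intact hemisphere separately, because 1:5 may improve them while reducing graft size.
8. If gelled grafts show gaps, try less Matrigel first, because excess matrix may be responsible.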